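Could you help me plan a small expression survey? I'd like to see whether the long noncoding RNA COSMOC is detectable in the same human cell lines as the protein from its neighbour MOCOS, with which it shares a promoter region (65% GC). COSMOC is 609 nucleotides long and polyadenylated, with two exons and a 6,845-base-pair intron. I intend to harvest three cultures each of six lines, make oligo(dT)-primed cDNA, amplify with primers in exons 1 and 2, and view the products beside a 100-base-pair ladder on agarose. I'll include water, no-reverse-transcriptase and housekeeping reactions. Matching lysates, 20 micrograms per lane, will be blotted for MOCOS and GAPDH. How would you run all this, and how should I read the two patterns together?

My first thought is whether a band could be something other than COSMOC. Genomic DNA would give a product nearly 7 kilobases longer, which a short extension won't amplify, and the no-reverse-transcriptase reaction checks this anyway. An unrelated cDNA would need to bind both primers and give the predicted size, which is unlikely after a specificity search. I also doubt that the GC-rich promoter matters, since I am amplifying the spliced transcript and can choose moderate-GC primer sites.

So I'd run it as planned, splitting each culture for RNA and protein. I'd use equal RNA inputs, a 150–300-base-pair amplicon, about 30–35 cycles with 30-second extensions, and a 2% gel, sequencing one product to confirm the junction. For the blot, I'd use an 8–10% gel and look for MOCOS near 98 kDa and GAPDH near 36 kDa.

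I'd score each line as showing both, either or neither, given clean negatives and working housekeeping signals. Joint detection would fit shared promoter activity without proving co-regulation. A mismatch could reflect stability, translation or PCR's greater sensitivity, so I'd check MOCOS mRNA in the same cDNA. I wouldn't read endpoint band brightness as abundance.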